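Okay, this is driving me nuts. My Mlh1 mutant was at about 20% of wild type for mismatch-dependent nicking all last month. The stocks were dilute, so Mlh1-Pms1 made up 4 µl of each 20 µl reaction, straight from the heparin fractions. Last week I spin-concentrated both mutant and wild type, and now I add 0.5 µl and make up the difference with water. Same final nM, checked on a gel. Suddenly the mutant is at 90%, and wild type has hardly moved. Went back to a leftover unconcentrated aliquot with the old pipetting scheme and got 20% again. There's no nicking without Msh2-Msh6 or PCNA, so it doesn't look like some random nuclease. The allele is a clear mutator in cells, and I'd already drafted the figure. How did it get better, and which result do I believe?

You probably removed salt. If your heparin fractions contain 300 to 500 mM, 4 µl added 60 to 100 mM to the reaction, whereas 0.5 µl adds about 10. A mutant with weakened DNA or partner binding could be rescued while wild type barely changes. Both results are then real.

1. Repeat with both concentrated proteins, replacing 3.5 µl of water with concentrator flow-through or matching elution buffer. A return to 20% implicates the buffer, and salt alone should reproduce it.
2. Exchange both into one buffer, since they may have eluted differently, and titrate total salt from 50 to 200 mM, using an early time point.

Hold the figure and show that titration instead. A defect near 150 mM under matched conditions would fit your mutator phenotype.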